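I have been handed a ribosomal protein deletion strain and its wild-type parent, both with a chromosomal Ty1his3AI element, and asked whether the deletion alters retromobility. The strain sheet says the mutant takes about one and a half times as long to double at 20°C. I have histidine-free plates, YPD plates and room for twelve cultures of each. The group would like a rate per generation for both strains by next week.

A quick answer from plating everything on day four could mistake slow growth for high mobility. The parent would be entering stationary phase, which can cut its apparent rate to about a sixth, while the mutant would be at an earlier stage. Waiting until both saturate would not guarantee equal bias either.

So I need equal doublings and separate plating days. From 30°C starters, I will inoculate at 5,000 cells/mL and stop at 10⁷, once a pilot curve confirms that this is mid-exponential for both. That is log2(2,000), or about eleven doublings. Lag plus eleven doubling times means roughly two days for the parent and three for the mutant, though cell counts will decide.

Could I dilute the parent and keep it at 30°C meanwhile? No, its His+ fraction would shrink as it divided. Each culture goes straight onto both media, and I will enlarge the cultures if colonies are scarce.

I will report apparent rates with phase and actual doublings, then see whether any difference survives a second harvest density.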